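When is identical treatment unfair? Consider RNA-making enzymes screened in the slightly alkaline buffer devised for the familiar T7 enzyme. A newcomer with a narrow, mildly acidic optimum makes little RNA there, and the screen records it as a poor enzyme.

Pectate lyases, which break down plant cell walls, are ranked by how well they soften leaves. Their preferred acidities vary so much that one buffer can nearly silence a capable enzyme. In both cases, the ranking reflects whom the conditions happen to suit.

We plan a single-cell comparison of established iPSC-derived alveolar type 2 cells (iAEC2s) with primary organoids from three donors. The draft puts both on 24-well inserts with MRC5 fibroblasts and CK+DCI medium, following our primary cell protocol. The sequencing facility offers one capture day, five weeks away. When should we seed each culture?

The calendar depends on a recipe written for only one of the populations, and the other is liable to be undersold. Coculture is our inherited buffer. On evidence from one line, it lowers SFTPC in iAEC2s and produces a KRT17-positive transitional subset within a week, weakening their resemblance to primary cells. They also reach confluence about three times sooner. Benchmark them feeder-free, with a later start.

1. At 21 days before capture, seed 5,000 primary cells and 50,000 fibroblasts per insert in 100 µL of 1:1 Matrigel and medium.
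2. At seven days before capture, plate iAEC2s alone, in droplets at 400 cells/µL and in inserts at 10,000 each.
3. Feed all cultures CK+DCI every other day.
4. Capture them together at similar confluence, and report that feeders and duration differed.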